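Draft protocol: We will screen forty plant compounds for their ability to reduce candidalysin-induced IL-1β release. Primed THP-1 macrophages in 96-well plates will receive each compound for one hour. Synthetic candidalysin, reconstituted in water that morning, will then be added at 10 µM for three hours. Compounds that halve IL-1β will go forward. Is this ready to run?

Comments: Every hit is defined against a water-repelling stimulus that is assumed to dissolve in water. When that assumption fails, cells meet solid matter and a reduced soluble dose, and a screen can select blockers of the response to solids. Here, macrophages may engulf peptide particles and activate NLRP3, so you could advance compounds that do nothing against dissolved candidalysin.

Water can leave this peptide mostly as microparticles, understating its activity and producing NLRP3 dependence that may be artefactual. Findings vary between laboratories, so test this before screening.

1. Dissolve dry peptide in neat DMSO at 1 mM.
2. Pilot 0.1–10 µM with IL-1β and LDH readouts, expecting to work near or below 1 µM. Match total DMSO at 1%, including any from the compounds, and confirm that the cells tolerate it.
3. Examine working dilutions at 200× beside vehicle. Microparticles should be absent.
4. Compare water and DMSO preparations with and without 2 µM MCC950, including a nigericin control. If only the particulate preparation is inhibited, suspect an artefact, and screen against the other.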